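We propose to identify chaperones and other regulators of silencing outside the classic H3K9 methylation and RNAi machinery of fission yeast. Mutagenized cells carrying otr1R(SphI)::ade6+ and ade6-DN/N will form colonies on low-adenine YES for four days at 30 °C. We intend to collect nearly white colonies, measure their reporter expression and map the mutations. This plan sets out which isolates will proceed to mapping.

Selection of nearly white colonies suits this aim. It is a problem when an ade6-DN/N screen seeks classic heterochromatin mutants, because these are pink in that background and get left behind. Our study does not want them, and some chaperone mutants are nearly white, so the usual picking rule stands.

1. Each batch will include a plate bearing the parent, clr4∆ with the same allele and a native ade6+ strain. Results differ between labs, and this routine reference lets us check how pink and white appear on our medium.

2. We will pick nearly white colonies and restreak them beside those strains. Color will determine entry to the collection, but will not be reported as the extent of heterochromatin loss.

3. Growth and temperature sensitivity will be recorded on rich medium. The near-white chaperone mutants grow slowly and are temperature-sensitive, so neither trait will disqualify an isolate. Vigor without adenine will not be used for ranking.

4. Reporter RNA will be measured by RT-qPCR against the parent. This removes colonies that are white while the reporter remains silent, as happens when misplaced heterochromatin turns off a gene required to make pigment.

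5. Confirmed isolates will be tested for tlh or cenH transcripts, alongside clr4∆ and an RNAi mutant. A strong rise would point toward general heterochromatin loss, bearing in mind that RNAi mutants sometimes express tlh.

6. H3K9me2 ChIP at dg and tlh, relative to act1, will show where the mark remains. Background signal at both will indicate complete loss. Retention at tlh will not count against a candidate, because chaperone mutants can keep subtelomeric heterochromatin.

Isolates that stay nearly white on restreaking and show increased reporter RNA will proceed to mapping.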